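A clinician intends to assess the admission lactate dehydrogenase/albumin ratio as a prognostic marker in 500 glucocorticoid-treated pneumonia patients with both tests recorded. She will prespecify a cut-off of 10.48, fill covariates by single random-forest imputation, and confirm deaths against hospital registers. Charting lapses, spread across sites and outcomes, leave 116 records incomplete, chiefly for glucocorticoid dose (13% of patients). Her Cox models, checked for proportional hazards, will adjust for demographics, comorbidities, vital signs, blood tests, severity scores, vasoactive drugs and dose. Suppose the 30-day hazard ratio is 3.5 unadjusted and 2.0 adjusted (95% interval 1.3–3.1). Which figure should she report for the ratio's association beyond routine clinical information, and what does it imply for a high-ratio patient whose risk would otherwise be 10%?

The adjusted hazard ratio of 2.0 is the natural choice, because the crude 3.5 includes risk already captured by severity scores and other routine information.

Could single imputation have produced that association? It would have to misrepresent a strong confounder in enough patients to leave substantial confounding behind. Although 23% of records are incomplete, the main gap is one covariate in 13% of patients, and the lapses are spread across sites and outcomes. The ratio and the deaths are observed for everyone, and many other covariates capture severity. Treating imputed values as known may make the interval slightly too narrow, but is very unlikely to explain a doubled hazard with a lower limit of 1.3.

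The adjusted figure therefore holds, and she should report 2.0 (95% interval 1.3–3.1). Under proportional hazards, doubling the hazard squares the survival probability, so 90% survival becomes 81%. A high-ratio patient whose 30-day risk would otherwise be 10% has a risk of about 19%, or roughly 13–28% across the interval.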